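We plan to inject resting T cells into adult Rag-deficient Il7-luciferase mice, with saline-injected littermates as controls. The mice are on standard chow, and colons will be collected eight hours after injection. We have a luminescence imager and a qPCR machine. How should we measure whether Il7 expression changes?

**Best answer:** Setting a whole-organ total beside a normalized value can mislead when treatment removes the cells supplying both target and reference. The total drops, while the ratio hides the loss.

Thus restoring T cells can dim the colon as overgrown epithelium recedes, yet raise Il7/β-actin, apparently because they consume IL-7 and ease its feedback repression. Results vary among labs, so check that if you ever extend the experiment.

However, that remodelling takes weeks, and you stop at eight hours. Use the usual methods. Image the excised colons at a fixed delay after luciferin, run Il7/β-actin qPCR on matching segments, and compare each with the saline group. You can read both as measures of expression.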